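A hurried reader of X-ray scattering patterns from muscle embedded in Technovit 9100 resin might declare the tissue free of collagen. Yet the collagen peaks can vanish during embedding, for unknown reasons, while peaks from the muscle filaments persist at reduced spacings. A preparation can keep enough to look trustworthy while dropping the very feature being sought.

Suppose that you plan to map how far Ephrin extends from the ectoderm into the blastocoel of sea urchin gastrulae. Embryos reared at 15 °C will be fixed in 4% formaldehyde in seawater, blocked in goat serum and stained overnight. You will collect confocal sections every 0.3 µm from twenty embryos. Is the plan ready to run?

This measurement also trusts one chemical treatment to leave everything in place, although material can shift or disappear as it is preserved. Bright ectoderm will reassure you, as the muscle peaks do, and an empty blastocoel will mislead you like the missing collagen signal.

Most Ephrin signal lies on cytonemes, thin basal projections that seawater formaldehyde, ordinary buffered formaldehyde and methanol all fail to preserve. You would understate its reach by up to 15 µm. Shifted X-ray peaks can be refitted, but no analysis restores lost projections, so change to cytoskeleton-stabilizing PEM fixative before starting.

1. Prepare fresh 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8.
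2. Test this starting recipe on spare embryos, looking for long basal projections with phalloidin.
3. Remove as much seawater as possible, add at least 20 volumes of fixative, and leave for 20 minutes at room temperature.
4. Wash gently, stain, and image the ectoderm in profile with at least 15 µm of blastocoel.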